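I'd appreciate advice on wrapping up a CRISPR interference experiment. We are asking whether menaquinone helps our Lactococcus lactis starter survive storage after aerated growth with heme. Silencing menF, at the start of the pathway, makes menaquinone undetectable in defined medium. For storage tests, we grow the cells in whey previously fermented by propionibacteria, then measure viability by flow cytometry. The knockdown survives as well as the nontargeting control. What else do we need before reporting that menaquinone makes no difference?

You need a block further down the pathway, tested in that whey. Propionibacteria can release the intermediate DHNA, and silencing menF can leave the enzymes that convert it to menaquinone working. Your cells could lack menaquinone in defined medium yet contain plenty at storage. Extra menF guides or replicates would not expose this.

1. Map the possible entry points. DHNA enters after MenF and before MenA, which attaches the side chain, so menA is the informative target.
2. Silence menA in the same background. Check its repression in whey and the expression of adjacent genes, since interference can affect a whole operon. Use an in-frame deletion if the block is leaky or spreads.
3. Run the nontargeting, menF and menA strains through your actual whey growth and storage procedure. This comparison matters most.
4. Grow all three in defined medium with heme, with and without DHNA, at a dose that does not inhibit growth. Include solvent and cell-free DHNA controls. Measure both survival and menaquinone by HPLC.
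5. Interpret the results together. If only the menA block lowers survival in whey, and DHNA restores menaquinone in the menF strain but not the menA strain, the cells probably benefit from menaquinone made with external precursor. If both blocks lower survival, internal synthesis is likely. If neither does, and the menA cells really lack menaquinone, it is probably dispensable here.
6. Restore menA with a copy that the guide cannot recognize, and compare growth before storage. Measure DHNA in the whey and menaquinone in washed cells. Check the whey for finished menaquinones too, because propionibacteria make their own. For the same reason, any cross-feeding test needs a donor unable to make the final product.

Bypass remains a possibility until you have tested it. Your present data show that survival tolerates menF silencing, and they leave menaquinone's role open.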